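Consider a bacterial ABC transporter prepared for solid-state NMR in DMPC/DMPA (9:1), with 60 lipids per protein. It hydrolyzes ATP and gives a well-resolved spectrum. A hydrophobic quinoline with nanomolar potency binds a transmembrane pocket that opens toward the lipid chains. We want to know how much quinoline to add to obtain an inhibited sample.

The measured rate reflects the fraction of transporters left unoccupied. Occupancy depends on the drug available inside the bilayer, whereas we control only the amount added.

Let R and L be moles of drug and lipid per mole of protein, and let f be the fraction of drug that penetrates. Neglecting protein-bound drug, its membrane mole fraction is fR/(fR + L). Reaching a given mole fraction therefore requires R proportional to 1/f. Choosing a tenfold excess from affinity alone silently assumes that f is large enough.

In DMPC/DMPA, allow for needing roughly thirty times more than in native-like lipids, and expect little inhibition at tenfold. Support for that factor is narrow, and penetration is an unproven explanation, so the dose must be measured.

Prepare DMPC/DMPA and POPE/POPG (4:1) samples at L = 60. Titrate R from 1 to at least 300, preincubate for one hour at room temperature, and divide rates by each mixture's solvent control.

Setting f = 1 gives the maximum loading, which is 14% at R = 10 and 83% at R = 300. The latter could disrupt the bilayer, so choose the lipids that work at low R, then recheck basal activity and record a fresh reference spectrum.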